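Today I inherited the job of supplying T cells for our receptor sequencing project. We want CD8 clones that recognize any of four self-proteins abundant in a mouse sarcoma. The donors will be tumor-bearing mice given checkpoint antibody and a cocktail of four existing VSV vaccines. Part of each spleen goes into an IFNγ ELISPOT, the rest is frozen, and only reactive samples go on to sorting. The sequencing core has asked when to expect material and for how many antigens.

I need the cells when the self-reactive ones are plentiful enough to find. Around days 7 to 10, the response will be largely antiviral. Responses to the encoded self-proteins may go on expanding for weeks after that, and with each vector at quarter strength, a good target could show nothing early. I would be throwing away the antigen whose receptors we want.

My plan is therefore as follows.

1. I will collect the main donors about 30 days after their last vaccination. A small day 10 set will provide a comparison, but cannot disqualify an antigen.
2. I will keep the four vector doses equal. Any antigen that stays silent gets its own full-dose group before I abandon it.
3. Both collections will include antibody-only mice and mice given antibody plus an equal total dose of irrelevant-antigen VSV. The antibody may expand sarcoma-reactive cells by itself, and the vector may suppress them.
4. I will assay purified CD8 cells with no stimulus, sarcoma, an unrelated tumor, each candidate's peptides and a VSV peptide. Late plates get the early density and a lower one, so that higher counts remain readable.
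5. I will score (stimulated spots − unstimulated spots) × 10^6 / CD8 cells plated, and send samples that exceed vector controls of the same date. The increase has to track the encoded antigen, or we will sequence the wrong clones. If it is borderline but heading up, I will collect later.

I must check our sarcoma survival curves and start dosing early enough for controls to reach the end. Dates get assigned up front and deaths get recorded, since the remaining mice will probably overstate the typical yield. Whether these cells control tumors is a separate experiment.

I will tell the core to expect material no sooner than a month after dosing, with the antigen count still open. There is little evidence behind that exact interval, so my own early and late counts will guide the next batch.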